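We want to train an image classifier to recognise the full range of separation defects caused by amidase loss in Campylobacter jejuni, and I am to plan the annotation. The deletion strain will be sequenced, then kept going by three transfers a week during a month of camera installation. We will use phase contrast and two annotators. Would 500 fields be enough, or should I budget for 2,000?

Before choosing a number, I should ask what population those fields will sample. It will have been grown and regrown long after the gene was removed. A defect can soften over that many generations, and heavier sampling cannot recover forms that are no longer there.

Our month comes to about twelve passages. Even 2,000 fields might contain only short chains. The classifier could score well on held-out images from that culture, yet discard a fresh mutant's enormous chains as debris. Our supposed full range would be missing its severe end.

With this amidase mutant, about five passages can be enough for growth to improve markedly and the longest chains to disappear. Sequencing need not show any suppressor, and the explanation remains unknown. The evidence is only qualitative, so I cannot adjust late images by some factor. I need early cells to define the range.

I will ask for several independent mutants, sticky colonies included, to be frozen upon isolation and inspected through the eyepieces that day. Mutants and parent can then have their twelve passages, with intermediates frozen. Once the camera works, I will image early and late stocks in the same sessions, with minimal regrowth and little pipetting, and have the annotators mark clumps as well as chains. I will compare the length distributions, keep passage numbers attached to all images, and set the number of fields by how often the longest chains occur in the earliest stocks.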